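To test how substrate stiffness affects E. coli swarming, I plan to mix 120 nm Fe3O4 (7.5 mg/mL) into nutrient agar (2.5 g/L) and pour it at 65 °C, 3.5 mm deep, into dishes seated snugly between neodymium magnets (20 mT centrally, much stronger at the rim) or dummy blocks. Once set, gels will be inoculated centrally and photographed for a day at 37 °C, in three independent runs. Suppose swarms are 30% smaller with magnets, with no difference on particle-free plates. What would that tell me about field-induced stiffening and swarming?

The obvious reading is that the field stiffens the gel and so slows the swarm, since magnets alone do nothing.

However, you are pouring molten agar in a steep field gradient. Particles trapped in a set gel would have limited freedom to move, but yours have minutes in liquid. Magnetite of this size readily forms chains and clumps, which travel much faster than single particles and could move millimetres or more before setting. Expect enrichment near the magnets, depletion further in and aggregates locked into the gel. The dummy plates stay comparatively uniform, and particle-free plates cannot reveal this difference.

The swarms would therefore meet different particle concentrations and gel structures, and the centre might not be stiffer at all. Your result would show that casting and incubating this composite between magnets reduces spreading, but you could not attribute that to stiffening. Set all gels away from magnets, then apply a near-uniform field, compare iron content at the centre and rim, and measure stiffness under that field.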